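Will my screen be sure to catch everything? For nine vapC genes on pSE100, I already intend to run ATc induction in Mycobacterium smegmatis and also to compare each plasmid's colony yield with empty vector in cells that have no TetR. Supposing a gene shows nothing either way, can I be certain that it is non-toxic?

No. Your plan does catch more than induction alone: Rv3320c appears inactive with ATc, yet costs M. smegmatis at least 99.9% of its transformants when TetR is missing. However, Rv0627, Rv2010, Rv2548 and MSMEG_1284 remain negative on pSE100 even without the repressor, and all are toxic in other expression systems. Removing TetR does not guarantee plentiful protein.

Keep both assays for all nine genes. Accept a positive from either as inhibition, and write up any double negative as "negative at the expression achieved".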